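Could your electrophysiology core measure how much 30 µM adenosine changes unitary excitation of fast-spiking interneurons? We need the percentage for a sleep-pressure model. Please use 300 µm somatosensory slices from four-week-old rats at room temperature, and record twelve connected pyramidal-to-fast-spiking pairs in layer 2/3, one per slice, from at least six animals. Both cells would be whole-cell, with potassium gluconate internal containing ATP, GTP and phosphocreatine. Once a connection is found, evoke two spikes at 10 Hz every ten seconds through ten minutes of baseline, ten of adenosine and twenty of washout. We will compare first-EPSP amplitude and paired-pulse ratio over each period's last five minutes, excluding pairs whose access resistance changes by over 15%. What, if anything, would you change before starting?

You need a percentage from a forty-minute paired recording, so the main consideration is whether anything besides adenosine could change the EPSP between your measurement windows.

Presynaptic dialysis is the obvious candidate, because rundown would look like inhibition. However, your internal supplies energy substrates, room temperature slows deterioration, and two spikes every ten seconds is a light load. The baseline and drug windows are only ten minutes apart, and twenty minutes of washout should separate reversible suppression from steady decline. I see too little reason to take on perforated patching or a separate vehicle series.

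Each window contains thirty trials. That leaves some noise at weak connections, but inputs onto fast-spiking cells are usually reliable enough for twelve pairs to give a useful mean, with failures included. Ten seconds allows short-term depression to recover, and five minutes should allow the drug to equilibrate at ordinary perfusion rates. Your access criterion limits recording drift, while one pair per slice avoids carryover.

Adenosine could also alter the interneuron's input resistance, but that belongs in the net EPSP change you want, and the paired-pulse ratio will help indicate a presynaptic contribution. Uptake and endogenous adenosine mean that the result describes adding 30 µM to the bath. Likewise, it describes juvenile cortex at room temperature. Those conditions define the parameter going into your model without making the measurement faulty.

I would run the protocol as written. Calculate the percentage change from baseline for each pair, and report the mean with an interval that accounts for pairs sharing an animal. The one check is already built in: see whether amplitude and paired-pulse ratio return toward baseline across the group during washout, without discarding individual pairs for poor recovery. I expect a reversible fall in the first EPSP with a rise in paired-pulse ratio. Its size remains to be measured, but I am fairly confident that this design will give you a usable estimate.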